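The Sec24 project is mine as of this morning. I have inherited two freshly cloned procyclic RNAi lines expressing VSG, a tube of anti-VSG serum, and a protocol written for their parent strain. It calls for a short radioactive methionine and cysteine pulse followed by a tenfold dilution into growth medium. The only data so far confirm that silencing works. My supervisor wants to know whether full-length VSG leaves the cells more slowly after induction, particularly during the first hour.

If the first hour matters, I need to know when labeling really ends. Success in the parent strain does not settle that. Some VSG-expressing RNAi lines keep incorporating for as much as 30 minutes after dilution, so fresh signal replaces what is being exported. An extra 20% of label would stretch the time to reach half the starting signal by about a quarter. I could mistake that for a transport delay.

My default will therefore be cycloheximide from the first moment of the chase. Trimming early points afterward would cost me the period I was asked about.

I should test the need for it, because the observations behind this are limited and the proposed cause, leftover labeled aminoacyl-tRNA, is untested. For each clone, induced and uninduced, I will compare plain medium with doses spanning 10–100 µg/mL final at 0, 5, 10, 20 and 30 minutes.

The drug must be in the warm complete medium before I start. I will label for about 15 minutes at 10⁸ cells/mL, pour in nine volumes, mix, and chill the zero aliquot at once.

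I must also save the medium for immunoprecipitation, as cleaved VSG ends up there. My decision rests on full-length plus released signal. If that grows without drug, I will give control and silenced cells the same lowest effective dose. If it holds steady, the inherited protocol stands. If it drops, I need to investigate degradation or recovery.

Then come three biological replicates, each chased for about four hours. I want to see no early hump and a steadily growing fragment. Fitting the full-length fraction to F(t) = exp(−kt) gives me ln(2)/k and its confidence interval, covering everything from ER exit to cleavage. A strong knockdown may outlast the chase, leaving only a rough extrapolation. I will carry a drug-free arm too and compare late slopes, in case halting translation alters transport.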